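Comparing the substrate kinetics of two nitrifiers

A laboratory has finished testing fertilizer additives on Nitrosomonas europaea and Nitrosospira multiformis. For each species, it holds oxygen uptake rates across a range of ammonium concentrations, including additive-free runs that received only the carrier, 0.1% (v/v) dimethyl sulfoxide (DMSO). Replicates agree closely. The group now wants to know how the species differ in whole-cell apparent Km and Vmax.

The natural first move is to fit the additive-free runs to v = Vmax × S/(Km + S), where S is substrate concentration. Those cells, however, may already be inhibited. Without affecting growth, 0.1% DMSO can reduce both constants by about a tenth to a third. N. multiformis seems the more susceptible species, so the comparison itself may be distorted.

When both constants fall together, the plateau drops but low-substrate rates hardly move, and the fit remains good. This resembles uncompetitive inhibition without proving that mechanism. Evidence is limited and laboratories disagree, so measure the effect locally instead of applying a correction factor.

1. Obtain reference curves without solvent. This matters most. Meanwhile, label existing estimates as solvent-specific and probably low.

2. Divide each of about four independent washed cultures per species between plain medium and 0.1% DMSO. Run the curves side by side to saturation. Include 0.05% and 0.2% to examine dose dependence.

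3. Fix pH and temperature, and specify whether Km describes total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), with pKa about 9.25 at 25 °C.

4. Fit every curve individually. Calculate each culture's DMSO-to-solvent-free ratio for Km and for Vmax, since Vmax/Km alone can conceal the change.

5. Compute mean ± t × SD/√n on the log ratios and exponentiate. With four cultures, t is 3.18 for a 95% interval. Accept the old controls only if both intervals lie inside the tolerance your comparison requires. A nonsignificant difference does not demonstrate agreement.

6. Report solvent-free means with confidence intervals across cultures. These express precision, so state solvent bias separately.

For subsequent mechanism work, dissolve additives directly in medium as far as solubility permits. Where solvent is essential, keep it minimal and equal across doses, and run both solvent-only and solvent-free controls.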